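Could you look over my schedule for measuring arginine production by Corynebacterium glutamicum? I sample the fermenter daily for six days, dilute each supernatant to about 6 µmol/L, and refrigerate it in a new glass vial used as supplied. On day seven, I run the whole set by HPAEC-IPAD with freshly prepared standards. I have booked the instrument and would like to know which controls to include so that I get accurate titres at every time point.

Your most important control is pure water stored in those vials. Unwashed glass gives a peak that merges with barely retained arginine and grows during refrigeration, perhaps to 2–3 µmol/L in a week. Your oldest samples could read over a third high, and fresh standards would not cancel that growth. The size is poorly established, so inject both fresh and six-day water blanks and convert each peak to apparent arginine, b. The percentage bias is about 100 × b/C at true in-vial concentration C. Put samples, standards and blanks in polypropylene for this run, and check that vial type likewise.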